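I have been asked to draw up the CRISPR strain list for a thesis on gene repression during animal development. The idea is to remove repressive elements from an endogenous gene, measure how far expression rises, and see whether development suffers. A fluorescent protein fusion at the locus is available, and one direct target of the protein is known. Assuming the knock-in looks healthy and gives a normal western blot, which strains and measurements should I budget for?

Fluorescence reports how much fusion protein is present, whereas a phenotype depends on how much activity the animal gets. A healthy knock-in with a normal blot can still be short of activity. Worm LIN-28 with C-terminal GFP is such a case: removing both microRNA sites makes late larvae several times brighter with no evident defect, while the same edit retards untagged worms. The tag presumably makes the protein less effective. My fusion could conceal a phenotype too.

First, I need each edit in two backgrounds, one tagged and one untagged, with both parents maintained as controls. Developmental conclusions will come from the untagged animals. This matters more than anything else on the list.

Second, I will get the expression change by dividing fluorescence in the edited knock-in by fluorescence in the unedited knock-in, with stage and cell type matched.

Third, that number belongs to the fusion alone, so I need RT-qPCR on all four strains to see whether the edit moves mRNA similarly with and without the tag.

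Fourth, I will measure the direct target in the two parents to look for lost activity. I must not dismiss a difference for being under twofold.

Fifth, before phenotyping any later alleles in the knock-in alone, I need to score one moderate allele blind in both backgrounds beside the parents, with protein and target measured at one stage and temperature. Matching, clear defects would clear the tag for that phenotype at that allele strength or above. A weaker tagged defect would mean masking. A severe genotype cannot substitute, since at around twentyfold overexpression LIN-28 affects tagged and untagged worms alike.

If second lines prove expensive, I will run the target comparison first, then build the untagged mutant whenever the target shifts or the tagged mutant seems normal. Otherwise, the budget gets two edited strains per element.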